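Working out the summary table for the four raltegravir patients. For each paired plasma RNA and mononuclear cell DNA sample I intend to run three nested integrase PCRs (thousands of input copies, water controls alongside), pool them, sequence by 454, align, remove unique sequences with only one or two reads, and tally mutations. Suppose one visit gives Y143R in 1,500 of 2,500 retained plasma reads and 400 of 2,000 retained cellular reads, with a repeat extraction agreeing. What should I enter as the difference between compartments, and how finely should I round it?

Y143R makes up 1,500/2,500, or 60%, of plasma reads and 400/2,000, or 20%, of cellular reads.

Could dropping sequences seen once or twice distort that? It would matter for a variant near the detection limit, but Y143R is abundant in both samples. Reads made unique by sequencing errors or stray substitutions should be lost at broadly similar rates with or without Y143R. Erasing this gap would take large losses strongly biased by genotype, and nothing here suggests that.

Read sampling gives a standard error on the difference of about 1.3 points, so the 95% interval is roughly ±3. Template sampling and PCR add some uncertainty, though thousands of input copies, pooled reactions and an agreeing repeat extraction keep that modest. Decimals would overstate the precision, so whole percentages are as fine as I should go.

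The entry is plasma 60%, cells 20%, with Y143R about 40 percentage points higher in plasma, rounded to the nearest whole point and with read counts alongside.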